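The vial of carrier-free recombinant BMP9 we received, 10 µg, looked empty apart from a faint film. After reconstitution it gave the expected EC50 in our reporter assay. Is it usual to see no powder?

Yes, that's entirely usual. Ten micrograms is very little material, and without carrier or a bulking agent it often dries as a faint film or is invisible. The fluffy cake in other vials is mostly BSA, sugar or salts. Your expected EC50 shows that you recovered active protein at about the right concentration.

Keep the stock in single-use aliquots in low-binding tubes at -80 °C, and include 0.1% BSA in working dilutions if your assay allows, since dilute BMP9 sticks to plastic.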